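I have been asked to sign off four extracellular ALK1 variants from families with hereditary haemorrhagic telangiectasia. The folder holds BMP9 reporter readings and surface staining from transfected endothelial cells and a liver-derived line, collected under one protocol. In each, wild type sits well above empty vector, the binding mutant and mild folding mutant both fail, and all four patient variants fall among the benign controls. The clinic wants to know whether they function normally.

A receptor's apparent health depends partly on the cell making it. Production lines such as HEK293 EBNA can hide a defect, perhaps through better folding, so a pass obtained only there would need confirmation.

These readings, though, come from two non-production hosts, one of them relevant to the disease, and both detect the mild folding mutant. No further host is needed. I will tabulate the efficiency-corrected activities as usual, using (variant − empty vector)/(wild type − empty vector), and report all four as functionally normal in these assays.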